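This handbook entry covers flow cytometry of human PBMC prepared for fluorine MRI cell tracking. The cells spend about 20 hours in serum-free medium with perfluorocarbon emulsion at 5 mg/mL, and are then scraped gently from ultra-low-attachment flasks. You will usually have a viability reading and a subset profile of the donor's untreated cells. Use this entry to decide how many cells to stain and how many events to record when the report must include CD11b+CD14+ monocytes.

1. **Size the run for one twentieth of the unlabeled monocyte frequency.** Use live events = target monocytes / (baseline fraction × 0.05). Labeling can lower the measured frequency by roughly an order of magnitude, so a two- to fourfold margin is too small. Expect 0.06–0.12 times baseline; 0.05 adds a little room.

2. **Take the baseline from unlabeled cells cultured and harvested identically.** This separates labeling from the effects of culture. A baseline of 5% of live CD45+ singlets predicts 0.3–0.6%, and calls for 400,000 live events to collect 1,000 monocytes.

3. **Divide by viability and by the fraction surviving staining and gating.** Both reduce the usable events. At 0.90 and 0.50, stain about 900,000 cells. Stop acquisition on the monocyte count if possible.

4. **Pilot labeled and unlabeled pairs from several donors, including any transport delay.** The factor rests on thin evidence. Replace 0.05 with a value just below your lowest labeled-to-unlabeled ratio.

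5. **Check monocyte recovery separately, as absolute yield and as a percentage.** Viability, label uptake and T cell stimulation can all look normal when few monocytes are detected.

6. **Inspect the harvested flasks and stain a further cold EDTA rinse.** Labeled monocytes may stick despite low-attachment plastic and scraping. Finding them there indicates adherence, although the rinse is not a validated fix.

7. **Include CD33 or CD64 with HLA-DR.** Emulsion uptake may internalize CD14, so preserved numbers with dim CD14 indicate marker loss. Neither proposed cause is established.

8. **Flag any physical loss in the report.** Extra events improve precision, but the remaining monocytes may be unrepresentative.

Do not use this factor for lymphocytes, total CD11b+ cells or CD11b+CD16+ cells. Purified monocytes, shorter incubations and other labels each need their own pilot.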